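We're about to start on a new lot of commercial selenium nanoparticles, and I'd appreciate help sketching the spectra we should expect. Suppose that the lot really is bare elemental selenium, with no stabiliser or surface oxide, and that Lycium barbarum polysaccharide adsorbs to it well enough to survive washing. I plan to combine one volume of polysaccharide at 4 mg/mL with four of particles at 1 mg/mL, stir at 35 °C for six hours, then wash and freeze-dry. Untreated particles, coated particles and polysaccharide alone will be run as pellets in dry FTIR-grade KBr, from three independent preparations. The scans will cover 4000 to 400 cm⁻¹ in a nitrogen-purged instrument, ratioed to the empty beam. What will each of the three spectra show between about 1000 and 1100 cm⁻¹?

Infrared absorption in this window comes from vibrations such as the C–O and C–O–C stretches of sugars. Selenium atoms are heavy, and Se–Se stretching lies near 250 cm⁻¹, below your scan. Since you are ratioing to the empty beam, any KBr absorption would remain in the spectra, but its lattice vibrations also lie far below this window. A band here would require an impurity such as sulfate, which is negligible in FTIR-grade material. Traces of moisture appear mainly near 3400 and 1630 cm⁻¹.

The untreated particles should therefore give an essentially featureless baseline between 1000 and 1100 cm⁻¹, perhaps sloping from scattering. The polysaccharide alone should show a strong, broad envelope, with overlapping maxima at roughly 1020 to 1080 cm⁻¹. The coated particles should show that same envelope, weaker per milligram because only the adsorbed polysaccharide remains, and possibly slightly shifted or reshaped. Its appearance in all three washed preparations, against the flat trace of the untreated particles, will be your evidence of retained polysaccharide.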